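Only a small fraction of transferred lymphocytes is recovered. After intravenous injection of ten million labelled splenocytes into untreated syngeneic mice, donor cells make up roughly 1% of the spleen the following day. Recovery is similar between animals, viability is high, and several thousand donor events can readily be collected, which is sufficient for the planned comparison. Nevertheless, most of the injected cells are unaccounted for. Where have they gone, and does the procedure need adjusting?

That recovery is normal, and the procedure needs no adjustment. A spleen holds roughly 100 million leukocytes, so 1% is about a million donor cells, or a tenth of the inoculum.

The rest are spread among lymph nodes, blood, bone marrow, liver and lungs, as lymphocytes recirculate continuously. Some die after handling and are quickly cleared, and others are lost during tissue processing.

With consistent recovery, good viability and enough events, go ahead with the comparison, keeping the cell dose and harvest time the same across groups.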